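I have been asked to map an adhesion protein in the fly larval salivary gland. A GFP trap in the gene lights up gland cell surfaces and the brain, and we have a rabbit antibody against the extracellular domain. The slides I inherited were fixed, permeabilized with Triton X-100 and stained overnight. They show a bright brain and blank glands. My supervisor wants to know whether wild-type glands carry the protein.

Ordinarily I would fix, stain and trust the brain as my positive control, but fixing first can hide a protein in one tissue while sparing another. Basigin behaves this way in larvae: neurons stain after fixation, yet the epidermis needs antibody while still alive. The reporter makes that worth testing here, provided my epitope is accessible.

I will give fresh, unfixed glands 15 minutes in primary at room temperature, starting at 1:100 in detergent-free saline. After three 3-minute PBS rinses, I will fix for 18 minutes in 4% paraformaldehyde, then wash, permeabilize, block and add secondary. Fixed-first and no-primary glands will be imaged at matching settings.

The precedent is qualitative and rests on one rat antibody, which also reportedly needs Tween-20 instead of Triton. I should therefore try both staining orders with both detergents.

Antibodies can cluster proteins on living cells, so I will check any pattern against the trap and a gland knockdown. Even a blank live stain would leave intracellular protein possible.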